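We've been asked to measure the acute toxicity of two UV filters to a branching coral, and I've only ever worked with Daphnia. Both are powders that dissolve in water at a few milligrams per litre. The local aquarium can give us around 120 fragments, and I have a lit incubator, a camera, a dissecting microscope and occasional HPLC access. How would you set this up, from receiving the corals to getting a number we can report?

I'd run a 96-hour semi-static test for each compound and report an LC50 based on measured concentrations. The logic is the same as for Daphnia, but corals need light and water movement.

1. Ask for 2 to 3 cm fragments of one species, such as Stylophora pistillata, from at least three colonies. Let them heal for two weeks, ideally at the aquarium, then acclimate for a week.
2. Hold them at 26°C, salinity 35 and about 100 to 150 µmol photons/m²/s on a 12-hour day. Use one fragment per loosely covered 500 mL glass jar, gently aerated and unfed. First confirm that six stay healthy this way for 96 hours.
3. Stir excess powder in seawater for 48 hours in the dark, pass it through glass fibre, measure it and dilute. Solubility is often lower in seawater. Avoid a carrier if you can, since dimethylformamide (DMF) below the usual 100 µL/L limit can make Montipora digitata eject its mesenterial filaments (digestive threads) without bleaching or dying. If inconsistent stocks force you to use DMF, aim for about 6 µL/L or less, equal across treatments, and add a solvent control. No safe dose is established and species may differ, so compare filament ejection with the seawater control under the microscope, and reduce the solvent if it's more frequent.
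4. Find the range with about ten fragments per compound, using controls and 1, 10 and 100% of saturation.
5. Run five concentrations, about twofold apart, plus a control, with six jars each and colonies balanced across groups. That brings the total to 98 fragments, leaving 22 spare.
6. Renew daily, checking oxygen, pH, salinity and temperature. Sample fresh and day-old solutions at least at the start and end. Freeze them in amber glass with spiked samples so that you can batch the HPLC work.
7. Photograph daily against a colour card, scoring polyp extension, bleaching and tissue loss before renewal. Define death beforehand, for example as over 90% tissue loss. Check white fragments under the microscope, because bleached corals can be alive.
8. Require at least 90% control survival, then fit mortality against time-weighted mean concentrations, for example with drc in R, and report 95% confidence limits.

If saturation kills nothing in the range finder, run a limit test and report the LC50 as above the measured concentration. If there is bleaching or partial tissue loss, keep the full series and report an EC50.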